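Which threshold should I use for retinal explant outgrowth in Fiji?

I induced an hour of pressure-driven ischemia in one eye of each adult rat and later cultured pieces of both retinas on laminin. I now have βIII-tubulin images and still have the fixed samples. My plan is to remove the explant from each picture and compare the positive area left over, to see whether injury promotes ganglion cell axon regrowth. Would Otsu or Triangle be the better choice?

Neither threshold can tell you which cells the signal belongs to. Retina that has been ischemic sheds more migrating Müller cells and astrocytes, and some of them express βIII-tubulin. Your injured group could therefore gain area even if axon growth were identical. Go back to the samples and count axons that lack the glial marker GFAP.

1. Add GFAP and nuclear stains, and capture the complete border of explants of matching size.
2. Define an axon as a narrow, uninterrupted fiber with tubulin staining and no GFAP. Glia may be flat and star-shaped, with tubulin mostly near the nucleus, but they also extend long processes with no nucleus in sight. Appearance alone will mislead you.
3. Examine overlapping structures in confocal slices. Avoid subtracting one channel from the other, which would discard axons growing on top of glia.
4. Enlarge the explant outline by 200 µm and have someone unaware of the groups count the axons that cross it. Check GFAP at every intersection, since glia may get that far. This count is your main outcome.
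5. Give glia their own results. Calculate external GFAP-positive area divided by explant area, and record the number of cells carrying both markers.
6. Take the mean of roughly five to eight attached explants for each retina, as individual pieces vary greatly. Then compare the two eyes of each rat.

If you have already measured area, divide that signal into axonal, glial, and ambiguous portions. Ask whether the axonal difference remains with the ambiguous portion both in and out, and whether the crossings tell the same story. Evidence on the size of this bias is limited, so your own images are the best guide. Area is acceptable if glia contribute negligibly in every group.

Should the extra stain prove impossible, treat counts of clearly traceable fibers as provisional, and state that additional tubulin area could come from either cell type or both.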